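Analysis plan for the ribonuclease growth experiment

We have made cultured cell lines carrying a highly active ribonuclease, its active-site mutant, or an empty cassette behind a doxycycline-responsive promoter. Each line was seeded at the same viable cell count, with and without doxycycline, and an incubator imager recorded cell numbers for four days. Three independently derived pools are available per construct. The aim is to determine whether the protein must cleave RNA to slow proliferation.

Untreated wells will be analyzed as a low-expression condition. Promoter leak may supply enough wild-type enzyme to slow growth, while induction may supply enough weakly active mutant to stop it. We will therefore avoid dividing each line's induced growth by its untreated growth, which would bury the potentially decisive comparison.

For each well, we will calculate growth rate as ln(final count/initial count)/time, before confluence, and subtract the empty-cassette rate in the same medium. Untreated wells will be compared first.

- If only wild type is slowed without doxycycline, we will report support for catalytic dependence, even if induction arrests both lines.
- If both grow normally untreated, we will use the induced comparison. Arrest of both will be inconclusive and prompt a doxycycline titration.
- If both are arrested untreated, we will use a tighter promoter.

Initial images will verify seeding, and the independent pools must agree. A blot after brief induction will confirm mutant expression. This reasoning comes from limited yeast observations, so we will also assay the mutant for residual RNA cleavage.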